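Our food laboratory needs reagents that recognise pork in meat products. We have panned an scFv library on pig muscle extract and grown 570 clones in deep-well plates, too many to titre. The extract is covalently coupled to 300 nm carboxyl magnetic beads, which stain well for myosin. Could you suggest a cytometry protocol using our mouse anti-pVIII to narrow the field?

The key choice is to postpone your first wash until after anti-pVIII staining. Your cultures will vary in yield, and on prewashed beads, phage clinging nonspecifically can make a rich supernatant look positive. Phage left in solution appear to divert excess antibody, making background less dependent on titre.

That mechanism is unconfirmed, and the benefit may not transfer to meat extract. Test early washing against delayed washing on control phage without scFv, spanning 10^8 to 10^10/mL, and use whichever baseline is most level and reproducible. Add a known binder if possible, since positives could dim too.

For delayed washing, leave 100 µL of supernatant with 40 µL of beads (about 200 ng protein) overnight at 4°C. Bring that same mixture to 1 µg/mL anti-pVIII and shake for one hour at room temperature. More antibody could erase the benefit. Pellet, wash once with PBS, and label with fluorescent anti-mouse at about 4 µg/mL.

Collect 10,000 events and advance clones with geometric means at least twice the control series average. Titre and sequence these candidates, then test them on pork and other meats.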